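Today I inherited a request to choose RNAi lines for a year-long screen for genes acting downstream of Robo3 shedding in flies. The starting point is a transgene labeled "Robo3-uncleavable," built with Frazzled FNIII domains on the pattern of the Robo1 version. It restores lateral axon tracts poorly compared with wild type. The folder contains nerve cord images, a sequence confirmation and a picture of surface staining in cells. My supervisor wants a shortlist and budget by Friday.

The whole screen assumes that poor rescue reflects blocked shedding, yet nothing in this folder measures cleavage. Although the Frazzled domains protect Robo1, Robo3 bearing them is cut like wild type in cultured cells. It also stops detectably binding RPTP69d and loses the surface boost that partner provides. We could spend a year finding modifiers of receptor delivery. The staining picture doesn't reassure me, since some receptor can reach the surface without that boost.

What is known comes from only one chimera in culture, so I'll include our exact construct in the work below.

1. I need Robo3's actual cleavage position first. I'll tag the two ends differently, blot cell extracts and medium, and match deglycosylated fragments to a truncation series, using mass spectrometry if that is ambiguous. Inhibitors and knockdown will test whether Robo1's protease is involved.
2. I'll design a handful of short deletions and same-length replacements there, leaving the FNIII domains native if possible. Edits beside the membrane also need care, because RPTP69d seems to use its own transmembrane or juxtamembrane region for binding.
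3. With expression matched, I'll quantify the cytoplasmic tag as fragment / (fragment + intact receptor). I want a value clearly below wild type, plus less ectodomain released.
4. I'll check that Slit and RPTP69d still co-precipitate, expecting the old chimera to be negative for RPTP69d.
5. I'll divide surface-biotinylated receptor by input, with and without added RPTP69d. A usable mutant must show the normal increase.
6. Only mutants clearing every check will go into flies, where I'll reassess cleavage in nerve cords and repeat the rescue.

Friday's budget will cover this validation, with the RNAi order conditional on it. If a clean mutant rescues poorly, the screen has a basis. If it rescues normally, our premise is unsupported. If I can't separate cleavage from partner binding, I can't describe any hits as acting downstream of shedding.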